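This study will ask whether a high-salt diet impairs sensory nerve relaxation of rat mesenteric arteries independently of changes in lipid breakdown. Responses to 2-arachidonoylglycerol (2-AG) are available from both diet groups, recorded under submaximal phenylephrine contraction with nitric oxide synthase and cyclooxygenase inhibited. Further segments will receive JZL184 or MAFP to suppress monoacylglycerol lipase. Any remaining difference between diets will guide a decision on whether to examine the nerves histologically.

**Eligible conditions.** The diet comparison will use only inhibitor concentrations that do not themselves reduce tone. Conventional doses of 1–10 µM could add their own relaxation and conceal a nerve deficit. Restoring tension with additional phenylephrine will not make a condition eligible.

**Dose selection.** Pretreatment will last 40 minutes with 300 nM JZL184 or 30 nM MAFP, which gives covalent inhibition time to enhance 2-AG responses. Because support for these limits is sparse, contracted segments from each diet will first undergo time-matched inhibitor-only and vehicle recordings. Loss of tone beyond vehicle in either group will trigger a lower concentration for both.

**Outcome.** Relaxation across 1 nM to 10 µM 2-AG will be expressed as a percentage of the contraction above baseline. Diets will be compared by pEC50 where curves level off, and otherwise by area under the curve.

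**Interpretation.** These doses do not guarantee complete inhibition. Before a persisting deficit prompts histology, it must appear with both inhibitors, and suppression of 2-AG hydrolysis must be confirmed in arterial homogenates from both diets.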